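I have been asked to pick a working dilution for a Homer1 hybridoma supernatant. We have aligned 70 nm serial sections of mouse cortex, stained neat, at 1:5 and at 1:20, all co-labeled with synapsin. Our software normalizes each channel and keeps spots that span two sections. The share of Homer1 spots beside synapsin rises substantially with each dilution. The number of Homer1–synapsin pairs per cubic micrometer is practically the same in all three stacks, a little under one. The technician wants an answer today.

I will recommend 1:20, the dilution with the highest share of spots at synapses.

Before sending that, I should think about when this choice goes wrong. With normalized, size-filtered detection, diluting a good antibody can remove synaptic and nonsynaptic spots together. Their proportions hardly move, so a small bump in the share can favor a stain that misses most synapses. The sign of that trouble is a fall in detected synapses divided by tissue volume.

Here that density is the same at all three dilutions, and it is plausible for excitatory synapses in mouse cortex. The share is paired spots divided by all Homer1 spots. Its numerator has held steady per unit volume, so the improvement must come from losing unpaired spots. That is just what I would hope for when diluting a concentrated supernatant, and the ordinary reading stands.

I will tell the technician to use 1:20 with the present detection settings. It gives the cleanest of the three stains, finds as many synapses and uses the least material.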